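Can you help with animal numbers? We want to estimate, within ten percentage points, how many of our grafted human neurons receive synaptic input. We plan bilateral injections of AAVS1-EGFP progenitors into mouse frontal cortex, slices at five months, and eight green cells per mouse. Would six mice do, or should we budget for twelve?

Either number assumes that your label gives every neuron a chance of being sampled. Replication cannot recover a subgroup that a tool consistently skips. One mouse lineage marker misses the back of a hindbrain segment, so neurons born there go unlabelled however many embryos you examine.

Your skipped subgroup could be the best-connected neurons, because EGFP can be silenced as progenitors differentiate, even at AAVS1. Twelve mice might just give a more precise underestimate.

Run a five-month pilot first. Identify neurons by human nuclear antigen and NeuN, blind to EGFP, then score native brightness against live-slice visibility. If 30% are untargetable, your answer has a 30-point range before any sampling error. In that case, allocate recordings to dark cells, dye-filled and confirmed as human afterwards, and set animal numbers from the variation between mice in both groups.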